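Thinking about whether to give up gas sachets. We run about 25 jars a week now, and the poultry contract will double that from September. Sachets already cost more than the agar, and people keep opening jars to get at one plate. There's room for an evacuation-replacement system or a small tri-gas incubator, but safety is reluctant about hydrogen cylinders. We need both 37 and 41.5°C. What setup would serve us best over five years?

I'd buy the evacuation-replacement system and use ordinary incubators at 37 and 41.5°C. One tri-gas chamber gives only one temperature and loses its atmosphere whenever opened, whereas jars can be regassed cheaply in minutes. Get extra small jars and load them by reading day.

Aim for 5% oxygen and 10% carbon dioxide in nitrogen. Poultry C. jejuni and C. coli don't need hydrogen. For species that do, ask safety about a premix certified nonflammable, and verify growth.

At roughly 13,000 jars over five years, payback is likely, but compare quotes including servicing, jars and cylinder rental. Tri-gas becomes a good addition if poultry plates outgrow the jars.

Validate against sachets before September, and keep a box for breakdowns.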